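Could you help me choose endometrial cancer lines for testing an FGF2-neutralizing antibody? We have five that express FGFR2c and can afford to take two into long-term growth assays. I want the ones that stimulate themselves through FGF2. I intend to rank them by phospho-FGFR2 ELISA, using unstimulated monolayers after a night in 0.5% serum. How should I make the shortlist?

Measure all five in 10% serum, beside their starved counterparts, before dropping any. In one FGFR2c endometrial line, starvation markedly reduces cellular FGF2 and basal phosphorylation, although the receptor still answers added ligand. Your ranking could thus discard a good candidate. Other labs' results are mixed, which is why each line needs its own comparison.

After 16 hours in 10% or 0.5% serum, treat for 30 minutes with or without 10 ng/mL FGF2, crossed with vehicle or 300 nM infigratinib. Supply 5 µg/mL heparin sulphate throughout. Stain unstimulated wells from both media for FGF2.

Rank by the basal ELISA signal that infigratinib eliminates. Use the full-serum values if starvation depresses that signal, and the low-serum values if signal and FGF2 hold up across the panel.

Serum itself might activate the receptor, so next compare verified FGF2 knockdown with a non-targeting control in your leading lines, in 10% serum. Persistent signal leaves the source unresolved. Give your two places preferentially to lines whose phosphorylation falls with knockdown and returns with added FGF2.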